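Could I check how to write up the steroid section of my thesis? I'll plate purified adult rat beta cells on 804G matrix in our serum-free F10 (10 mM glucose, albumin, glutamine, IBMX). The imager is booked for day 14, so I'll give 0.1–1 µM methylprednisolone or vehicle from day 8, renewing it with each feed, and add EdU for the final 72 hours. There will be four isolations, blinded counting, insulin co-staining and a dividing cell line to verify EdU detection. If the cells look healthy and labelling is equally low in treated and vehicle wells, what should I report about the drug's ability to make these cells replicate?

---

What would most readers expect? Adult beta cells rarely divide, and glucocorticoids are known for impairing them. Low labelling in both groups would look unsurprising.

Could I trust the measurement? Largely, yes. The dividing line checks EdU detection, insulin staining checks identity, and blinding with four isolations limits bias. Renewing the drug makes decay unlikely, and the dose should engage the receptor.

But could the drug drive replication and still give this result? I think so. Steroid treatment can expand beta cell mass in rats. That is usually credited to insulin resistance, but a direct effect isn't excluded. Here the cells have matrix, stimulatory glucose and raised cAMP, all of which favour growth. A steroid could plausibly recruit the most glucose-responsive cells into cycle.

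Why would the experiment miss that? The cells first spend eight days in serum-free medium with no added glucocorticoid. Beta cells change during prolonged culture, and sustained stimulation can blunt their responses. A steroid might preserve a responsive population when present from the start, yet fail to restore it later. Healthy appearance and insulin staining wouldn't reveal that loss. Nor would the cell line, which says nothing about whether these beta cells can still divide. Also, EdU covers only days 11 to 14, so a brief wave just after dosing would go unlabelled.

Does anything biological justify starting on day 8? I see only the imager booking. I can't be sure that earlier treatment would work, but the risk of a false negative seems substantial.

I would report only that methylprednisolone started on day 8 did not increase EdU incorporation during days 11 to 14. I wouldn't write that it cannot induce replication. To test that, add treated and vehicle wells starting on day 1. Label parallel wells in successive windows under both schedules, then fix and store them for the booked session.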